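Dear Student,

When does a lack of signal mean that nothing is there? People classify developing mouse cortical neurons by injecting tracer into lower brain regions and assuming undyed cells don't project there. Small injections miss the earliest-born group, enough to invert the apparent birth order. Any negative conclusion depends on how far the tool actually reached.

Consider your project in that light.

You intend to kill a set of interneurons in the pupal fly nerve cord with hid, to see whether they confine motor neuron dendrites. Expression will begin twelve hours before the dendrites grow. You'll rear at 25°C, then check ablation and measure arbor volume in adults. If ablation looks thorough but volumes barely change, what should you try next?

You would be inferring an empty field during growth from an empty field afterwards. Members of a population that haven't yet been eliminated can cover for those that have. Like the undyed neurons, your interneurons might be there uncounted, and you could wrongly dismiss their role. The tracer misses a particular group, whereas I suspect you would miss a particular time.

In the pupal brain, hid can leave half of T4 neurons' membrane signal after 50 hours, although adults show 95% loss. Your cells may clear faster, so measure them. Coexpress membrane GFP and image early, midway and late in growth, relative to neuropil stain and stage-matched controls. Include a driver starting at least 36 hours ahead, and choose the best clearance during growth that preserves the tissue. If leftovers were masking an effect, earlier removal should enlarge the arbors.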